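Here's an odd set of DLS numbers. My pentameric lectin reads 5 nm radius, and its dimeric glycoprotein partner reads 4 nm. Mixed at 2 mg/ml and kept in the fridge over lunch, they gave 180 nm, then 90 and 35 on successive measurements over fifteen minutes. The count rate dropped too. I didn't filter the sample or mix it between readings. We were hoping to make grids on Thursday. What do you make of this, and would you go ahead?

My best bet is that the two proteins crosslinked into clusters in the fridge, and these are dissolving as the sample warms. Multivalent lectins and glycoproteins readily form networks, and some multivalent complexes precipitate in the cold yet redissolve intact at room temperature. Alternatively, the falling size and count rate may reflect large clumps settling out of the beam. I wouldn't make grids until the readings are steady.

To tell which, look for sediment, gently resuspend and remeasure at room temperature. If size and counts rebound, it was settling. If they stay low, chill and rewarm an aliquot. If the clusters come and go, keep the sample off ice through to grid making. Spin a portion at 15,000 g for ten minutes at room temperature and check the supernatant A280 for losses.

Thursday is still realistic. If warming alone isn't enough, try these:

- Mix fresh at about 0.1 mg/ml and room temperature, reading immediately and after 30 minutes.
- Try a five- to tenfold molar excess of each partner in turn, since networks form best near matched numbers of binding sites.
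- Add the lectin's competing sugar at 50 to 100 mM to some aggregated sample. Clearing confirms glycan-mediated crosslinking.

I'd go ahead with a condition that gives steady counts, a radius of roughly 7 to 12 nm and discrete particles in negative stain. If everything aggregates, use a monomeric glycoprotein fragment with one glycan, or the free glycan if you only need the binding site.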